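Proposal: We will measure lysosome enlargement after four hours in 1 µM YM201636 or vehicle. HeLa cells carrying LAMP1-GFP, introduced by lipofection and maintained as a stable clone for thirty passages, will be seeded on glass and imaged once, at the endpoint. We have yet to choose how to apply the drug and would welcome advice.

Review: Light damage often troubles live lysosome imaging, but a single final exposure gives it little chance to matter.

I paused instead over dosing cells that have had another chemical treatment, because leftovers can interfere with a later addition. YM201636 in particular can precipitate with transfection reagents, reducing the dose without necessarily abolishing vacuoles. Freshly lipofected cells should therefore get at least three washes in complete medium first.

That requires reagent still to be in the dish, and thirty passages will have diluted it away. An ordinary medium change is appropriate. Dilute the drug to 1 µM in warm complete medium, aspirate once, add it and start the four hours, handling the vehicle dishes in the same way.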